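A dental researcher would naturally assume that a richer mineral solution rebuilds enamel better. Yet strongly supersaturated calcium phosphate can leave disordered deposits even on a coating able to guide orderly growth, probably because mineral precipitates on its own. Slower growth in artificial saliva lets aligned crystals form.

An analyst measuring fluorine as gallium fluoride might likewise favor a hotter furnace. Heat is needed to make the molecule, but beyond about 1300 °C the signal declines and calcium interferes more, probably by capturing fluorine. The chemistries differ, but in both, the thing that drives formation spoils the result when overapplied.

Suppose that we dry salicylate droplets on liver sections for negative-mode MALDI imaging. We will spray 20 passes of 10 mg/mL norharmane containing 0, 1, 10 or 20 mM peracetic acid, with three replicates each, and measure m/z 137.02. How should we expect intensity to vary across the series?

We are again turning up one influence on a forming product. Peracetic acid corresponds to supersaturation or heat, and the matrix coating to the mineral or molecule, so a peak is plausible. Analogy cannot locate it. That takes a fact about this recipe: signal on liver roughly triples near 5 mM, where crystals are smallest and most uniform. Larger, uneven crystals probably contribute to the fall beyond it.

Expect, then, little change at 1 mM and losses at both 10 and 20 mM. The series will make a helpful additive look merely harmful.

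To see the narrow benefit, use 0, 2, 3.5, 5 and 7 mM instead. Divide each mean droplet intensity by that of plain matrix, and examine the crystals on the liver by polarized light or electron microscopy. Select a fine, even coating whose gain exceeds replicate variation, settling ties in favor of less oxidant.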